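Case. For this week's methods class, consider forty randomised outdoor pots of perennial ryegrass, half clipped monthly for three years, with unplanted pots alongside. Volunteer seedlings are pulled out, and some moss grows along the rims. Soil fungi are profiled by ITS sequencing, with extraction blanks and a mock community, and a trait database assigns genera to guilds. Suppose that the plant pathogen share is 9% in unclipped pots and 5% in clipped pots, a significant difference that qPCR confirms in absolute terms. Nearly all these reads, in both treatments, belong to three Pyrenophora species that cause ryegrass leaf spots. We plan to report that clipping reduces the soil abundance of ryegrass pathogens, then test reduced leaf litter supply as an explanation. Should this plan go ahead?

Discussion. The first thing I would question is the guild label, because databases assign lifestyles to whole genera, and a supposed pathogen may really be a saprotroph or attack some other host. The moss makes that tempting here, as its fungi could be counted against the grass. But nearly all the relevant reads belong to three species that cause ryegrass leaf spots, in both treatments. The label has been checked against the actual organisms and the actual host, so that objection falls away.

Could the share have dropped merely because other fungi increased? That would be plausible with sequencing alone, but qPCR confirms an absolute decline. Contamination is a poor explanation for a difference between randomised treatments, and the blanks and mock community cover the laboratory side. Volunteer seedlings are removed, so a second population of hosts is not building up in the unclipped pots either.

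Next I wonder whether leaf pathogens in soil are simply passengers on fallen tissue, some of them dead. They may well be, and DNA cannot establish infectivity. Yet the proposed claim concerns soil abundance, without promising less disease, and arrival on dead leaves is the very explanation you intend to test. That possibility supports the next experiment.

Clipping also changes things besides litter. It can reduce seed fall, and I know that Pyrenophora species can be seedborne. It opens the canopy too, which could dry the leaves and reduce infection. These are possible routes by which clipping has its effect, so none undermines the randomised comparison. They would become a problem if you announced litter as the cause now, but you are treating it as a hypothesis, and manipulating litter supply can show how much of the difference it explains.

I am confident, then, that the result supports the statement for these pots, with abundance understood as the DNA measure you describe. Go ahead as planned, report that clipping reduces the soil abundance of these ryegrass pathogens, and move on to the litter test.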